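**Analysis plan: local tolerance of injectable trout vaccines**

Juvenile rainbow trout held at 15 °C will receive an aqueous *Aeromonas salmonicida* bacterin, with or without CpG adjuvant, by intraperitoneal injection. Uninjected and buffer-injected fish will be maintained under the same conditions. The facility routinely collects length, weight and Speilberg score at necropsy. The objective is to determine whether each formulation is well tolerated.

**Rationale.** At about three weeks, plain bacterin commonly leaves single pigment spots in the fat beneath the injection site. With CpG, most fish have fluid-distended abdomens, which subside by ten weeks. Speilberg scores remain low despite these reactions and will therefore serve as the adhesion endpoint only.

Why does the fluid form? Its mechanism is not established, but the endpoints below do not depend on an explanation.

**Measurements.** At three and ten weeks, an examiner unaware of treatment will assess all groups, including both controls, for:

- Speilberg score, from 0 to 6.
- Pigmentation and adhesions, each from 0 (none) to 3 (extensive).
- Distension and abdominal fluid, entered separately because all those grades miss them.

**Analysis.** Each endpoint will be compared with controls within each date. Higher condition factor in distended fish probably reflects fluid weight and will not be taken as evidence of health.

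**Decision.** Any formulation producing more pigment or fluid than buffer will be reported as causing a local reaction, however low its Speilberg score.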